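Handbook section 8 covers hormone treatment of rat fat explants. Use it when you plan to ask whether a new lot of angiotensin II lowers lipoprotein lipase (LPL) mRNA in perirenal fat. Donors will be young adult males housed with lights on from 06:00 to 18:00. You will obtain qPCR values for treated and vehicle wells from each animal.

1. Leave food available until euthanasia, because a 12-hour fast removes the response.
2. Collect at 12:00, six hours after lights-on, or alternatively at 18:00. The hormone lowers LPL mRNA in fat taken then, but not detectably in lights-on or mid-dark fat, so a dawn dissection could condemn good peptide.
3. Hold preculture length constant. Whether collection time still matters after about two days in culture is unsettled.
4. Compare each rat's explants after 12–24 hours with vehicle or 1 µM hormone, which gives every donor its own control. Judge the lot on that comparison.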